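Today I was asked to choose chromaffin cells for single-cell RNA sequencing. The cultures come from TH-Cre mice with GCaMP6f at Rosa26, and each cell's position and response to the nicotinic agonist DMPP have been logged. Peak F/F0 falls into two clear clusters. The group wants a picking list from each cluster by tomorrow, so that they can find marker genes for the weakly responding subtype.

A list drawn straight from those clusters could spend our sequencing budget on a subtype that does not exist. TH-Cre can leave some cells barely fluorescent despite the Rosa26 locus, and their ratios can be roughly sevenfold smaller with normal timing.

The likely reason, still untested, is that autofluorescence A stays in the denominator. With resting indicator signal G, the true fractional rise gets multiplied by G/(G + A).

My first job is thus a scatterplot of peak ratio against background-subtracted resting intensity, using matched acquisition settings. Next I will compare time to peak and half-width. If the weak cluster is simply the faint cells with the usual waveform, I will label it "low basal GCaMP fluorescence" and ask for GFP and tyrosine hydroxylase staining on an imaged spare coverslip before anyone picks.

I will nominate cells as candidate subtypes only where differences persist at comparable brightness or the kinetics differ. If none qualify, I will propose Sox10-Cre cultures, checking labeling in several animals first and remembering that this driver also marks glia.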